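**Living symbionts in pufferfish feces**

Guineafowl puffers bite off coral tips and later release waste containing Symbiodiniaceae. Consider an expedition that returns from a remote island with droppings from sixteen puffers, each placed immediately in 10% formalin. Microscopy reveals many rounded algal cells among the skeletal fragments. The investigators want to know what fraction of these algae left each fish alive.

Such samples form when living and dead algae are shed together and then fixed together. Both can look intact, so shape probably exaggerates viability. Their difference in dye uptake, however, reportedly persists through fixation. Mix filtered suspension 3:2 with 0.4% trypan blue and count after five minutes. Golden-brown symbionts are scored as alive at fixation and blue ones as already dead, giving a live fraction of brown/(brown + blue). The evidence is slight and specific to these algae in this fixative, so verify the distinction with healthy and heat-killed cells preserved and stored the same way.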